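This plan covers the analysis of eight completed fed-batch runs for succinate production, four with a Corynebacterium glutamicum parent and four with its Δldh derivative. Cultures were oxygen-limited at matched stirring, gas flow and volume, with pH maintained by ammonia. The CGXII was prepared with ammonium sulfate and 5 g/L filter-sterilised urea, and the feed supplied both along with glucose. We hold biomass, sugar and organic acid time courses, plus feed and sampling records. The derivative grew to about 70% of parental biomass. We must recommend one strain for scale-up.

Most analysts would begin by comparing titre, yield and volumetric productivity as measured, and that is the right course here. Such a ranking can undervalue a Δldh strain when urea has been dropped from CGXII under oxygen limitation and ammonia control, since its growth may then be recoverable through the medium. These vessels received urea at the start and in the feed. No rescue experiment is therefore needed before analysis.

1. We will inspect the process records for pump failures, contamination and pH excursions. Any exclusion will be documented before strains are compared, so that the outcome cannot influence it.

2. We will convert concentrations to masses using the broth volume at each sampling time, allowing for feed, base and withdrawn samples. This prevents unequal dilution from appearing as a strain difference.

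3. At the latest time shared by all runs, we will record succinate titre. Yield will be total succinate formed divided by glucose consumed. Volumetric productivity will be succinate formed divided by broth volume and elapsed time.

4. We will report the difference between strain means for each outcome with a Welch 95% confidence interval. The vessel is the experimental unit, because successive samples from it are not independent.

5. Biomass, succinate per dry biomass, lactate and acetate will be secondary outcomes. The growth deficit will be described as a property of the derivative in this process. Reduced capacity to regenerate NAD+ may be offered as a plausible explanation, although these measurements cannot prove it.

6. We will recommend the strain that performs better on the three primary outcomes. If they disagree, we will weigh glucose cost, vessel time and recovery cost, and state the trade-off. If the intervals are too wide to separate the strains, we will say so. The recommendation will apply to the medium and oxygen supply used.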